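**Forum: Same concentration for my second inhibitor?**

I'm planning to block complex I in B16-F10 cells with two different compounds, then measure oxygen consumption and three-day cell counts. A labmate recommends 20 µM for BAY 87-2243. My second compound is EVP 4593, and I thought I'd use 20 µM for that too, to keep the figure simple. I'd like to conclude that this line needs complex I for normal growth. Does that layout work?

**Best answer:** No. In B16-F10, 20 µM BAY 87-2243 spares complex I knockouts, whereas 20 µM EVP 4593 slows them, so it hits something else too. Around 200 nM EVP 4593 blocks respiration, slows parental cells and spares knockouts.

There's no universal conversion between lines, either. Compared with SKOV3 or HCT116, yours needs about twentyfold more BAY acutely, but only twice the EVP. Replication behind these numbers is limited, so bracket them yourself:

1. Keep DMSO matched and at most 0.1%. Read basal respiration, then inject inhibitor, oligomycin, FCCP (optimized separately), and rotenone/antimycin A.
2. For each compound, choose the smallest concentration that wipes out FCCP-stimulated respiration.
3. Count parental and isogenic NDUFS3-null cells after 72 hours with drug or vehicle, in high glucose with pyruvate and uridine. This only catches side effects that alter growth.
4. Permeabilize cells and verify that ATP synthesis drops steeply on pyruvate/malate but continues on succinate.

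Give each compound its own concentration, and credit complex I only where parental cells slow and knockouts don't.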